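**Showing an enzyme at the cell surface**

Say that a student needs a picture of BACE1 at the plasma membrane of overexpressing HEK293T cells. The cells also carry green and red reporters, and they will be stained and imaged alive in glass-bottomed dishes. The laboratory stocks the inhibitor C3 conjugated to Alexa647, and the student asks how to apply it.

The stocked probe suits this task. Dye choice becomes decisive for C3 when cells are fixed with PFA before staining, where the Alexa647 conjugate fails and the Alexa488 or Alexa568 version is needed. Those two are also more than 100 times as potent. These cells, however, are alive and overexpress BACE1, and Alexa647-C3 stains such cells despite its weaker binding. The student should apply it at 100 nM for 15 minutes at 4 °C, wash twice with HEPES-buffered saline, and image in the far-red channel.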